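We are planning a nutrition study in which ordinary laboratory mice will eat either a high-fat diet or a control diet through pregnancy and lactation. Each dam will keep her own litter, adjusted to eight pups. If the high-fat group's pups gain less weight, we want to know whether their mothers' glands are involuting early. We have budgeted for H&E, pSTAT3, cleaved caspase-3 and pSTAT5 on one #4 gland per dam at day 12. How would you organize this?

Mammary glands in a single mouse can be in quite different states. In STING-deficient dams with foster litters, the thoracic #3 glands involute by mid-lactation while #4 shows normal levels of your three markers. A diet may not produce that split, but a negative #4 section would leave you unable to tell, and a second gland is cheap insurance.

Take #3 and #4 from every dam on both diets on day 12, and look at the other three pairs while the animal is open. Until then, keep daily weights, note deaths and teat use, and replace lost pups to maintain eight.

Embed and score the positions separately. Involution means loss of alveoli together with more pSTAT3, more cleaved caspase-3 and less pSTAT5. Compare diets within each position, counting dams as the replicates. Before saying that one position is more affected, test whether the difference between each dam's two glands changes with diet.

Budget for two glands per dam, and pursue other explanations for slow growth if both are negative and the remaining pairs look normal.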